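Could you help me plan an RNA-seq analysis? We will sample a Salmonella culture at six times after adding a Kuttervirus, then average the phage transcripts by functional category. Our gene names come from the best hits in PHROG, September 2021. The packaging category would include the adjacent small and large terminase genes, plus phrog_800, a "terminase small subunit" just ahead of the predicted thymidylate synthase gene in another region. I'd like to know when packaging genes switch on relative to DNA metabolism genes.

Most people would first group the genes by their existing names and plot the averages. Here that would probably put a DNA metabolism gene into your packaging curve. A phage normally has one small terminase, and your list has two. Even an excellent PHROG score shows only that a protein resembles a family, whose name may be mistaken.

Settle the categories before you average anything.

1. Scan the annotation for normally single roles that occur twice. Of your two small terminases, question phrog_800 first, since it lies away from the large subunit.
2. Build a profile for each protein with HHblits against UniRef30.
3. Compare the profiles with PHROG using HH-suite. As a starting point, accept the best hit at a probability of at least 80% and an E-value of at most 1e-4, and call the rest unknown.
4. Compare every profile with pdb70, keeping the first hit with a probability above 80% and an E-value below 1e-3. Include proteins that already have names. This matters most, because searching only the unknowns would skip your suspect.
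5. Inspect coverage by hand. One small domain cannot name a whole protein.
6. Read the neighbors. In Kuttervirus, phrog_800 matches deoxynucleoside kinase structures and is followed by predicted genes for thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase. See whether yours does the same.
7. Make the call. If a broad match and the neighbors agree on another function, assign it as putative, since your adjacent pair already supplies a small terminase. If they support the existing name, keep it. If they conflict, only a small domain matches, or you cannot check, mark the gene uncertain and leave it out of both averages.

If the kinase evidence holds for your phage, write "putative deoxynucleoside kinase", treating the substrate as provisional. Save the original label, release and evidence in the gene table, move the gene to DNA metabolism, and then compare your two curves.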